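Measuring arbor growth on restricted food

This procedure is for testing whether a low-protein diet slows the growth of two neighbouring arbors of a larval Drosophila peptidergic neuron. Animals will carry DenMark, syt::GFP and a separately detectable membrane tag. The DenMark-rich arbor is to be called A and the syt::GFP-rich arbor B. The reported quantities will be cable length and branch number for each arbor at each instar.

1. Check what the labels will be used to claim. Faint syt::GFP misleads when it is taken to exclude output, as the midline arbors of larval CCAP neurons make output synapses despite it. Such a claim calls for nsyb::GFP, peptide staining and a search for synapses. Here the markers only tell A from B, and a synapse on A would change neither its identity nor its length, so the pair is sufficient.

2. Image all three channels with fixed settings in stage-matched larvae, so that acquisition differences do not pass for diet effects.

3. Identify A and B by marker pattern and point of origin from the main neurite. Using both keeps the naming consistent as the arbors enlarge.

4. Trace in the membrane channel, blind to diet. The compartment markers fill branches unevenly and would give incomplete lengths.

5. Average within each larva, since diet is applied to whole animals, and compare length and branch number between diets using the existing stock, with no further crosses.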